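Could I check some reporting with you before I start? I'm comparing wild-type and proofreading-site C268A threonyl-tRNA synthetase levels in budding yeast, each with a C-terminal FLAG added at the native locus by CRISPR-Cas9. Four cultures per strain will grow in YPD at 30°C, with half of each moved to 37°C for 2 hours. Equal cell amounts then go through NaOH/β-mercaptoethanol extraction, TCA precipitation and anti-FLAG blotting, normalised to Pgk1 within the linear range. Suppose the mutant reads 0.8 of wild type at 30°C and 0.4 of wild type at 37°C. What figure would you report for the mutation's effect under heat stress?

Alkaline extraction and TCA precipitation recover essentially total protein, so FLAG over Pgk1, in the linear range, tracks how much synthetase the cells contain. Dividing mutant by wild type at the same temperature then removes whatever heat does to both strains, including any shared shift in Pgk1.

Could the tag distort that ratio? It would have to affect the mutant differently from wild type. Both carry the same short tag at the native locus, well away in sequence from the editing domain, and since the enzyme is essential, serious interference would show as poor growth. I see no reason to adjust for it.

So I'd report that after 2 hours at 37°C, the mutant is at 0.4 of wild type, or 60% lower. It was already at 0.8 at 30°C, so give the heat-specific part alongside: 0.4/0.8 = 0.5, meaning heat halves the mutant's relative abundance. Because each culture is split, calculate its own 37°C/30°C ratio, then compare the four ratios per strain on a log scale to put a confidence interval on that twofold effect.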